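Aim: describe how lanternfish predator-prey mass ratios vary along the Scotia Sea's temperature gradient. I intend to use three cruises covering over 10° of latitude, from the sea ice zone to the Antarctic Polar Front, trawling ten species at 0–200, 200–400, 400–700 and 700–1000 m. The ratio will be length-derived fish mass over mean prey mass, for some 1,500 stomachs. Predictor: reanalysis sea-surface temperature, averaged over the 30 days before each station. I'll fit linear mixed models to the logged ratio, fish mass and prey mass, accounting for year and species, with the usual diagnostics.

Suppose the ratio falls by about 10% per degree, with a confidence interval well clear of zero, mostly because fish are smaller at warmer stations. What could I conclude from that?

Surface temperature from the sea ice zone to the Polar Front spans roughly 6 °C. A 10% fall per degree compounds to about 0.53, so the ratio would nearly halve along the transect. Because mass scales roughly with length cubed, fish would need to be only about 20% shorter at the warm end, which is biologically plausible.

One concern is that these fish live far below the surface. At several hundred metres, the same transect probably spans only 1–2 °C. To invalidate the pattern, however, surface temperature would have to put the stations in substantially the wrong order. That is unlikely, since subsurface water also generally warms towards the Front, and many lanternfish migrate upwards to feed. Similarly, 30 days is short beside several years of growth, but the geographical gradient persists. Surface temperature is thus a reasonable index, although its slope is not a response per degree of body temperature.

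A second concern is that fish from one station share a temperature and a prey field, so precision depends more on the number of stations than on 1,500 stomachs. A station intercept belongs in the model and would widen the interval without systematically shifting the slope. An illustrative interval of 8–12% would have to widen about fivefold to reach zero. A near halving driven by body size across three cruises is unlikely to come from local patchiness alone.

The supported conclusion is that lanternfish at warmer Scotia Sea stations are smaller relative to their prey, by about 10% per degree of surface temperature, mainly because fish mass declines while prey mass changes less. That meets the descriptive aim. With species accounted for, the coefficient chiefly describes change within species, and turnover among species can be examined separately. It does not establish that temperature causes the difference or predict the effect of future warming, since age structure, productivity and water mass also vary with latitude.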